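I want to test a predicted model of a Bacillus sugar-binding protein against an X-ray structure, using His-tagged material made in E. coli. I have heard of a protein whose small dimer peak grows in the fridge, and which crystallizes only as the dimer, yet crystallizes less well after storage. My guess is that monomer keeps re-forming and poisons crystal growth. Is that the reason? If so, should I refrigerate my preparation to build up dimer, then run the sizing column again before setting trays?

Possibly, but nobody has established that. Oxidation, clipping or aggregation could also explain it, and another column would not necessarily reverse those. The behaviour is reported for one bacterial protein, so yours may differ.

Your model test needs crystals, so separate fresh monomer and dimer, keep even a tiny pool, and concentrate and screen each immediately. If dimer gives reproducible hits, refrigerate a little protein for three days, re-separate it, and test its dimer under identical conditions. Age more only if it equals fresh dimer. For this first preparation, set trays on column day.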